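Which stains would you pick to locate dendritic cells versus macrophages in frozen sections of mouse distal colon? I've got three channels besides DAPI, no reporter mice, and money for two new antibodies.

I'd use MHCII, CD64 and CD11c. Score CD64+ cells as macrophages and CD11c+MHCII+CD64− cells as probable dendritic cells. CD11c alone won't separate them, because many colonic macrophages express it.

Spend the money on CD64 and CD11c, and try a flow antibody for MHCII if you can borrow one:

- For CD64, I'd choose a rabbit monoclonal validated on mouse frozen sections, with an Alexa Fluor 555 secondary. The flow clone X54-5/7.1 can be weak on tissue.
- For CD11c, use hamster N418 in Alexa Fluor 647, where background is lowest.
- For MHCII, rat M5/114.15.2 in Alexa Fluor 488 or FITC is bright enough to overcome gut autofluorescence.

Cut 8 to 10 µm fresh frozen sections and fix in cold acetone for 10 minutes, since CD11c tolerates formaldehyde poorly. Block with 5% serum and Fc block, then stain overnight at 4°C, starting at 1:100. Include unstained and secondary-only sections, plus spleen as a positive control.

If CD64 disappoints, F4/80 is an easier stain, though it also labels eosinophils and some DCs. If you can't get MHCII, CD11c and CD64 alone give a reasonable first map.

Expect macrophages throughout the lamina propria and far fewer DCs. Score lymphoid follicles separately, as they concentrate DCs and are packed with MHCII+ B cells.

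In distal colon, a minority of your probable DCs will be macrophages lacking both CD64 and F4/80. If counts matter, borrow CD14 and CD26 and estimate that share by flow on the same region. These macrophages are CD14+CD26−, while DCs are CD26+ with or without CD14.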